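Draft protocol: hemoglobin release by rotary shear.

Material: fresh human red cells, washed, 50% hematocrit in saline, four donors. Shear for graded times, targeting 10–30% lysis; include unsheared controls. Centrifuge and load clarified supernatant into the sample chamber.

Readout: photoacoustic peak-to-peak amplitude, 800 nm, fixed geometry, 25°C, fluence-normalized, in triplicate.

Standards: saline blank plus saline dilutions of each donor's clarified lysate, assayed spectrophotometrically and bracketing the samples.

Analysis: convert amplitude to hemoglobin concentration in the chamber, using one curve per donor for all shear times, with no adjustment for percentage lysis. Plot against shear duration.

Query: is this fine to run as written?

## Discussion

The main thing to settle is whether a sheared supernatant and a diluted lysate give the same signal at the same hemoglobin concentration. Amplitude depends on both absorption and how efficiently the liquid converts heat to pressure, and at 50% hematocrit the released material is substantial. Taking about 330 g/L inside the cells, 10 to 30% lysis gives roughly 30 to 75 g/L in the supernatant, enough to shift thermal expansion and heat capacity.

However, your standards carry that shift too. Lysis mixes cell contents into saline, and diluting the same donor's lysate makes essentially the same mixture. Any resulting curvature will appear in the bracketing standards, so percentage lysis adds no independent variable to correct for.

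Could longer shear change something else? Surviving cells can leak potassium, but exchanging some sodium for potassium should barely affect the acoustic response. Shear also produces vesicles that may survive centrifugation, though their contribution should be small beside tens of grams per liter of free hemoglobin. Intact cells, which would complicate the signal more, are spun out.

Oxygenation could drift during shearing, but 800 nm is close to the isosbestic point, and I would expect little methemoglobin from fresh cells under ordinary shearing conditions. Shear heating is dealt with by reading at 25°C, while the unsheared controls reveal lysis from handling. Finally, the extracellular volume grows as cells burst, which would matter for calculating the fraction of hemoglobin released, but you are reporting concentration in the chamber.

I am fairly confident that the standards represent the samples well. Run it as written, with one curve per donor and no adjustment for percentage lysis.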